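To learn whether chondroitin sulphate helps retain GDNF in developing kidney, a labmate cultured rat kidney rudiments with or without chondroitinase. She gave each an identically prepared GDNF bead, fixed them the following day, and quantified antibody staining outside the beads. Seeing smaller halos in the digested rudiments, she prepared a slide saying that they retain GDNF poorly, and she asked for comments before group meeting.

Comparing halos at one endpoint is customary, but it assumes that digestion leaves the source unaffected. Altered tissue can deplete a bead within hours, so her small halos might be the remains of gradients that were once as strong as the controls, or stronger.

She should measure a narrow band just inside each bead's boundary, with one unsaturated exposure setting for both groups, and subtract the signal of blank beads. She should also fix parallel cultures earlier, perhaps after one, two and four hours, and compare bead readings across treatment and time with confidence intervals.

Halo differences can be credited to the tissue at times when the beads agree. If the beads diverge, she should report the depletion and use the earlier, matched cultures. A ratio of halo to final bead signal is no validated remedy, since the halo also reflects what was released before.

The evidence comes from a different ligand and organ, so her beads may prove stable. If they are depleted and she has only this endpoint, the slide should say that poor retention and reduced supply cannot be distinguished.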